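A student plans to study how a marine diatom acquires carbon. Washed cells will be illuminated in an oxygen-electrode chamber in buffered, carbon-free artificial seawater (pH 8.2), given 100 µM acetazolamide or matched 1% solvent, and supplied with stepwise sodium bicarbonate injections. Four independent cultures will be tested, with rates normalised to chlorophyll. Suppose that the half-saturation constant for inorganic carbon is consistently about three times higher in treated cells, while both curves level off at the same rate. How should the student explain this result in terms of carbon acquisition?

Let's follow the carbon from the syringe. At pH 8.2, most stays as bicarbonate, some becomes carbonate, and less than roughly 1% becomes CO2. The buffer holds those proportions steady, and a closed chamber limits escape. Any carbon left after washing would distort the lowest additions, but similarly in both groups, so we would hardly expect a consistent threefold difference from it.

At the cell surface, carbon can enter as bicarbonate through transporters or as CO2. Uptake depletes the local CO2, and uncatalysed replacement is slow, so an external carbonic anhydrase helps maintain the supply. Could acetazolamide instead be blocking internal enzymes? It penetrates membranes poorly, making that a minor contribution during a short assay.

Once inside, carbon either leaks back out or is fixed, supporting the oxygen evolution we measure. Here we should ask whether the drug damages the photosystems or Calvin cycle. Damage sufficient to explain such a large shift should also lower the plateau, where those processes set the rate. Yet extra bicarbonate restores the full rate per unit chlorophyll, which points to a supply limitation.

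The student should conclude that external carbonic anhydrase supports high-affinity carbon acquisition, most likely by converting bicarbonate to CO2 at the cell surface. With it inhibited, cells need about three times as much inorganic carbon to reach half their maximum rate. At high concentrations, the available CO2 and any direct bicarbonate uptake suffice, so the curves converge. We cannot exclude bicarbonate transport or read the threefold shift as each route's share.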